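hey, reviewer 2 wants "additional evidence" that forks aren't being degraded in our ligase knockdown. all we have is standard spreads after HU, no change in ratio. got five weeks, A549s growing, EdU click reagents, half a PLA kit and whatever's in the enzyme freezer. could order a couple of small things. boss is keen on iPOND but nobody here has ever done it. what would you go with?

I'd go with better-controlled spreads, with and without S1 nuclease, plus SIRF, which is PLA between EdU-labelled nascent DNA and a protein of interest. Standard spreads may miss degradation of just one nascent strand, because the other still stains, and S1 removes that surviving strand. This uses mostly what you have and fits into five weeks. iPOND typically needs around 100 million cells per condition and could take the whole revision period to get working.

Order S1 and biotin azide if you lack them, mouse and rabbit anti-biotin antibodies, and BRCA2 siRNA. That positive control matters most, because a negative result only convinces if the same experiment detects degradation.

For the spreads, compare control, ligase and BRCA2 knockdowns after five hours in 4 mM HU, with and without 50 µM mirin. Permeabilise, then give 20 U/mL S1 or buffer alone for 30 minutes at 37°C before spreading. Report absolute tract lengths as well as ratios, since shortening of both labels can leave the ratio looking normal, and blot for knockdown each time.

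A ligase knockdown may itself leave S1-sensitive nicks or gaps, so include no-HU samples. Extra shortening that needs HU and is rescued by mirin suggests degradation. Check that by non-denaturing IdU staining after a 20-minute pulse and HU, which detects exposed nascent DNA. No extra shortening strengthens your claim, provided S1 cuts a known gap-forming control.

For SIRF, pulse with 125 µM EdU for eight to ten minutes, then fix immediately or after the same HU treatment. Click on biotin and run biotin-biotin PLA to estimate the nascent DNA remaining. If you have a good MRE11 antibody, add MRE11-biotin PLA, though recruitment alone doesn't prove degradation. Use the same knockdowns, with a no-EdU background control and about 100 labelled nuclei per condition in three repeats. Count your PLA reactions first, and use small wells to stretch the kit.

Spend the first week or two piloting both assays. If SIRF can't separate BRCA2 knockdown from the control, switch to fluorescent click and measure EdU intensity per nucleus before and after HU. That's cheap, although less sensitive, so it needs the same positive control.

If your boss still wants iPOND, ask a lab that runs it routinely, and point out that it mainly reports which proteins are at forks.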